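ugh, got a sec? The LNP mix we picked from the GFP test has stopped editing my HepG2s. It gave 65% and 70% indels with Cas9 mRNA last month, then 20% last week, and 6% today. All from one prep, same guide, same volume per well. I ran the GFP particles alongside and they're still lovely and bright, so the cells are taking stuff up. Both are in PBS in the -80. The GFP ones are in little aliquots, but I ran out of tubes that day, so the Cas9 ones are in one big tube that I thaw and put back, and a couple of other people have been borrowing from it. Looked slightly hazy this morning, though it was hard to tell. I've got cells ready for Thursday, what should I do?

It's very likely the repeated freezing and thawing. LNPs in plain PBS tend to aggregate and lose potency with each cycle, which fits the steady decline, the haze and your aliquoted GFP particles staying fine. Retire that tube and tell the borrowers, as their experiments may be affected too. Vortexing or filtering won't rescue it.

For Thursday, make a fresh batch of the same formulation, ideally from untouched mRNA and guide aliquots. Buffer exchange as usual and keep what you need at 4°C, where it should be fine for a few days. Freeze the rest at -80°C in single-use aliquots with 10% sucrose (final, w/v), including a few for your borrowers, and test one after thawing before relying on them.

Use the RNA dose that worked last month, with half and double alongside, since a new prep may differ in concentration. If you want confirmation, compare old and new by DLS or RiboGreen with and without Triton, looking for larger particles or lower encapsulation. Should the fresh batch also fail, check the RNA stocks for degradation.

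If you can't formulate in time, deliver the Cas9 mRNA and guide with MessengerMAX or a similar reagent. If the experiment needs LNPs specifically, just split the HepG2s and go next week.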